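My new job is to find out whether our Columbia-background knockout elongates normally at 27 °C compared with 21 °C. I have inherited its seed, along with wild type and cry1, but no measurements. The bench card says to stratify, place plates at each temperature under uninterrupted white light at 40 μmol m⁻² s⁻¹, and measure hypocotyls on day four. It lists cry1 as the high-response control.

I see the appeal of 40 for keeping controls short, but it would cost about half the wild-type response available at 10. Going to 100 would nearly erase it, since CRY1 restrains such young seedlings in brighter light.

The right intensity depends on my schedule and photoperiod. With no night and immediate warming, I will use about 10. If I need 100, I must begin with four days at 21 °C, then transfer half the plates to 27 °C for four days. Bright light without that pre-growth becomes an option in 8-hour days.

The card's control also needs relabeling. Although cry1 outresponds wild type at 40, I should expect it to fall below wild type in percentage terms both at 10 and after transfer. Support for this is narrow, and 10 is no proven optimum, so I will pilot both at 10, 40 and 100.

Then I will measure at least 30 seedlings per group in three biological replicates, compute 100 × (L27 − L21)/L21 from mean lengths, and divide the knockout's value by wild type's. I will show millimeters too, since tall controls shrink percentages.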